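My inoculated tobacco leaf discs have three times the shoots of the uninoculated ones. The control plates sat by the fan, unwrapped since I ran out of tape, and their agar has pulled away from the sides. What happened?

Your control plates almost certainly dried out. Agar pulling away from the sides means substantial water loss, which stresses the discs and concentrates the salts and sugar. The threefold difference therefore probably reflects suppressed controls, and you can't use it as evidence that inoculation promotes shoots.

Two other things could contribute. If only the inoculated discs received timentin, carbenicillin or cefotaxime, the media weren't equivalent, and these antibiotics sometimes improve regeneration. A construct carrying ipt or another growth regulator could also add shoots, though an ordinary vector in a disarmed strain should not.

If you just need transgenic plants, carry on with the inoculated discs, root the shoots on selection and confirm them by PCR. If you need a valid comparison, repeat it this way:

1. Cut discs from the same leaves and distribute them randomly, with six to eight per plate and at least four plates per treatment.
2. Mock inoculate the controls in bacteria-free medium, and give both groups the same co-cultivation, transfers and antibiotic for clearing Agrobacterium.
3. Compare the groups without selection. Separately, put uninoculated discs on selection, where they should make no shoots. If your current controls were on selection and still made shoots, check the dose and expect escapes.
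4. Pour 25 to 30 mL per 90 mm dish, seal all plates alike and intermix them on one shelf away from the fan. Parafilm or strips of cling film will do until you have tape.
5. Count shoots per disc at three to four weeks, treating each plate as a replicate. Weighing the plates weekly will reveal drying before the agar visibly shrinks.

If the gap disappears, it came from handling or the medium. If it persists, check what your strain and construct carry. Meanwhile, move any control discs that are still green onto fresh, sealed plates without selection. A flush of shoots within two or three weeks would support drying as the cause.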